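A listener rates a slowly swelling sound, and her brain recording shows peaks at multiples of the sound's rhythm. It is easy to add them up and call the sum her response to sound. But the act of rating creates such peaks too, and the sum may mostly reflect the task.

Software that aligns brain slices to an atlas suffers a comparable injustice. It is scored by how far its alignment falls from an expert's landmarks, although experts also misplace points. Their error can dominate the score. In each case, a number named after one thing contains two.

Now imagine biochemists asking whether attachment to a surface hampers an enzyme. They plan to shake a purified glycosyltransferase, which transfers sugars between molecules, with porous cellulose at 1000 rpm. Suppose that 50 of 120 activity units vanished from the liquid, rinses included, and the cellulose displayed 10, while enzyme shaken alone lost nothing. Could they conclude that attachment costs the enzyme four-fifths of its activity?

That conclusion assigns everything that vanished to a single fate, and any second fate would make the first look too large. Binding is the quantity sought, like the response to sound or the software's error. Mixed in with it, like the task or the expert's slips, may be enzyme that stopped working without leaving the liquid. If that explained half the loss, the attached enzyme would be retaining 40% of its activity, twice the apparent figure.

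Shaking with cellulose can indeed inactivate dissolved glycosyltransferase, even when enzyme shaken alone is perfectly stable. Damage at the solid's surface is suspected, though unproven. The listener can be recorded without her task, but omitting the cellulose removes binding and damage together, so a different measurement is needed.

The biochemists should measure protein before loading and in the liquid and rinses afterward, checking that none has precipitated. The fraction missing is the binding yield. The milligrams missing, multiplied by the original activity per milligram, give the activity that the cellulose ought to display. That is the figure against which to judge their 10 units.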